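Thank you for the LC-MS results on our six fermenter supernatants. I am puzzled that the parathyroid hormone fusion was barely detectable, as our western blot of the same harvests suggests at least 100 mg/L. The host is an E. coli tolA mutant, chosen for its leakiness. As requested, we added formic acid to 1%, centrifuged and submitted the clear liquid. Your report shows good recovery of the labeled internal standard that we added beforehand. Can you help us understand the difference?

Most likely the fusion was discarded with the acid pellet, so our preparation may be responsible. Mutants in tolA shed abundant outer membrane vesicles, which may enclose periplasmic product and resist acid extraction, whereas the SDS used for your western opens them. The fusion could also simply have precipitated. Your labeled standard was free in solution, so its recovery cannot test extraction from vesicles.

To check, acidify a retained aliquot as before, spin it, and blot equivalent volumes of untreated supernatant, clear liquid and pellet, all heated in SDS sample buffer. Neutralize the acidic fractions before loading. For a working titer, run dilutions of untreated supernatant on a Coomassie-stained Tricine gel beside purified fusion standards and a preinduction sample. This includes any enclosed product, so purification may recover less.

If the fusion is in the pellet, please send untreated, unfiltered frozen supernatant, plus purified fusion if available. We would heat the whole sample in SDS, since urea may not open vesicles, remove the detergent, digest and quantify a signature peptide. Besides checking spike recovery, we would need agreement with the gel on your actual fermenter samples.

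If it remains in the clear liquid, we should search our data for other masses, since an uncleaved signal peptide, clipping or methionine oxidation could escape our search while still blotting. Please include the full construct sequence for that.

If neither explains it, the western may be overestimating, so compare a dilution series against purified fusion in blank medium. Meanwhile, please don't treat our figures as your titers.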